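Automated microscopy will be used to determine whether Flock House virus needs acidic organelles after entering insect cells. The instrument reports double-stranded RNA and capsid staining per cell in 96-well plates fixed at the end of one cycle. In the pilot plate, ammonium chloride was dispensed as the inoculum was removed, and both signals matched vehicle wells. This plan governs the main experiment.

The primary variable will be the time at which dispensing begins. Early, sustained exposure can leave endpoints normal even when fresh exposure during exponential growth would suppress them, and imaging more cells on the pilot schedule cannot reveal that. Because the generality of this behavior is unknown, we will test it directly.

An untreated, synchronized time course will locate the rise. Separate wells will receive drug after adsorption, before the rise, midway, at its end and at plateau, with gaps around the rise shorter than one sixth of the cycle. Each will have a matched vehicle dispense and a common fixation time. Companion wells fixed at dosing will distinguish arrest from signal loss.

We will report log10(treated/vehicle) for each start without pooling across starts. Any dip will be checked against titer, viral translation and a replication inhibitor. Entry will be assayed separately.

Attribution to pH will require timed bafilomycin additions and vesicle pH imaging under both exposure patterns. A negative conclusion will require verified neutralization and no inhibition at any start.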